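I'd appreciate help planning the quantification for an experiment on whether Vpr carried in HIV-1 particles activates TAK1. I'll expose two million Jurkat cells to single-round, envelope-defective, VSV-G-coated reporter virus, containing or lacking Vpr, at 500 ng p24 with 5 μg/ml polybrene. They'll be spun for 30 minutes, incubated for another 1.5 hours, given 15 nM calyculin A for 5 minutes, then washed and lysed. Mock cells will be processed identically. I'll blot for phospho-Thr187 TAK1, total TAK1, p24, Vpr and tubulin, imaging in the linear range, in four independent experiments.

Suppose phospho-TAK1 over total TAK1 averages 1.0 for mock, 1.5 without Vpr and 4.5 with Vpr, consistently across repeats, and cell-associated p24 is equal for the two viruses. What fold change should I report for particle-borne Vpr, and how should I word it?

Vpr is packaged into particles through its interaction with Gag, so it reaches the cell on entry without needing new synthesis. Both of your viruses also deliver VSV-G, capsid and an RNA genome, and both are applied with polybrene and spinning. The Vpr-negative virus is therefore the right denominator, because it captures the response to particle exposure, while mock gives the baseline for handling and calyculin A.

Could the genome or its products account for the extra phosphorylation? Both viruses carry essentially the same genome, and equal cell-associated p24 supports comparable delivery, so sensing of RNA or early reverse transcripts is shared and is already included in the 1.5 value. Newly made Vpr would differ between them, but you lyse at about two hours. Reverse transcription, integration and appreciable viral gene expression take many hours longer, so the Vpr present is the protein that arrived in the particles.

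Report a threefold increase, 4.5 divided by 1.5. The 4.5-fold value against mock includes the general particle response, and subtracting mock first to obtain sevenfold would describe a ratio of increments rather than a fold change in phosphorylation. Calculate the ratio between the two viruses within each experiment, then give the geometric mean and 95% confidence interval of the four ratios, with a paired test on the log-transformed values. Mention calyculin A, since it preserves phosphorylation in every sample and is part of the conditions under which the number applies.

You could write: "Particle-borne Vpr increased TAK1 Thr187 phosphorylation, normalized to total TAK1, approximately threefold relative to Vpr-deficient particles about two hours after exposure of Jurkat cells (4.5 versus 1.5 times mock; four independent experiments). Cell-associated p24 was equal for the two viruses, and all samples received calyculin A for five minutes before harvest."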